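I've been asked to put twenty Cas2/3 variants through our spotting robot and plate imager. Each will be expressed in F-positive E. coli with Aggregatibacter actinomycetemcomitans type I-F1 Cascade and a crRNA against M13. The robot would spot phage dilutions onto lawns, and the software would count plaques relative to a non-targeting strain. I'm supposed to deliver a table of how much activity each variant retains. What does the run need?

It needs a different assay. This Cascade suppresses M13 plaques with no Cas2/3 present, so the imager could count perfectly and still pass a dead enzyme. The non-targeting lawn won't warn me, since it loses binding and degradation at once.

I'll have the imager count transformants instead. Every strain gets a multicopy target plasmid and, separately, its non-target counterpart. Interference is non-target colonies per microgram divided by target colonies per microgram.

Cascade has a marked partial effect on plasmids too, so my most important strain is Cascade plus empty vector. That sets my zero for Cas2/3 activity, while Cascade plus wild-type Cas2/3 sets full activity. Both belong in every run, with everything in triplicate and the same host, crRNA and induction throughout. I need those two separated by clearly more than the replicate scatter before I can place variants between them.

I'll book the imager for colony plates and build the empty-vector strain first. My table will credit each variant only with the interference it adds above that strain.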